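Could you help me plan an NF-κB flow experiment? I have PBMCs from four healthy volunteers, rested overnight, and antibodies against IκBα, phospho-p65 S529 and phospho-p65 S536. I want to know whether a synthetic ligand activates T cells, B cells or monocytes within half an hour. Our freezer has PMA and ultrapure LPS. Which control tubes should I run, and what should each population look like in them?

Your readout is early signaling, so PMA by itself should activate essentially all your T cells, as well as your B cells. The familiar need for ionomycin applies to cytokine production. Carrying it over would make you predict a partial response, but protein kinase C can drive IκB kinase without that help.

1. Prepare vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS and test ligand tubes for each volunteer.
2. Incubate them for 30 minutes in a 37°C water bath.
3. Stop with ten volumes of fixative for 10 minutes at 37°C.
4. Permeabilize in methanol-based buffer for 30 minutes on ice, then wash and block.
5. Stain for your three markers plus CD3, CD20 and HLA-DR, which tolerate this treatment. Approximate monocytes as HLA-DR-positive cells lacking CD3 and CD20.
6. Compare every lineage with its own vehicle sample. Activation moves IκBα left and both phospho-p65 signals right.

In the PMA tube, expect the entire T and B cell peaks to move, with no robust change in monocytes. In the LPS tube, expect a strong monocyte response and unchanged lymphocytes. You need both to validate all three gates.

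Measure the shift sizes in a pilot, because a peak that moves as a whole can still overlap vehicle. If a large group of T cells stays behind, check the PMA stock, bath temperature and fixation before reaching for ionomycin.

Should your ligand appear inactive despite good controls, consider priming for 16 hours with 1,000 U/mL IFN-γ, alongside a priming-only tube. Confirm primed monocyte responses by cytokine secretion, since IFN-γ itself raises their CD69.

The evidence behind these expectations is limited to a few donors and this dose and timing in rested cells. Repeat the pilot if you change conditions or use fresh cells.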